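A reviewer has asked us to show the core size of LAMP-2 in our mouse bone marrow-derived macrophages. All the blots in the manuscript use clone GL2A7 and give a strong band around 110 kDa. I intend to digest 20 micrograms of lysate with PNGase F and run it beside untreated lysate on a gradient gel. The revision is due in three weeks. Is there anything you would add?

Order an antibody validated on deglycosylated mouse LAMP-2 today. Your present clone will probably give you nothing in the treated lane, since GL2A7 recognition can disappear with PNGase F digestion. You could spend all three weeks chasing apparent degradation or bad transfer. Antibodies to the cytoplasmic tail are the best place to look because that region carries no glycans, but confirm the isoform specificity.

Replace the untreated sample with a mock that goes through every heating and incubation step without enzyme. Load 20 micrograms each of mock and digest on replicate blots. Probe one with the new antibody and one with C54H11 for LAMP-1, whose shift will demonstrate enzyme activity. Probe a third with GL2A7, because not every lab sees the loss and it is worth testing in macrophages.

At 0.11 kDa per residue, the roughly 390-residue mature chain should run near 43 kDa, or somewhat higher with its O-glycans. That visible band is what answers the reviewer. A vanished signal supplies no size and does not prove that digestion was complete.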